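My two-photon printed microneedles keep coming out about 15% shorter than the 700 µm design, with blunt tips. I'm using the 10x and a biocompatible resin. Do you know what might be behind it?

My best bet is that the tips are underexposed and washing away, since that explains both symptoms. Compare a needle's base width and taper with the design to separate the causes.

1. If the base and taper are right but the top is missing, the tip is too fine to survive, as its tiny layers get little overlapping exposure. Over the top 150 µm, halve the slice and hatch spacing and try 10, 20 and 30% more power, stopping if it bubbles. Design a 3 to 5 µm tip, and check that the slicer preview reaches 700 µm.

2. If everything is smaller, it's shrinkage, although 15% is high for most solid acrylates. Increase the dose, UV cure before drying, then scale up the design for what remains.

3. If the base is narrow and the lower section is missing, the print is starting inside the substrate. Recheck the interface and add a pedestal. With an air objective, also check the index correction.

Look at one in the rinse before drying, too. Tips that are intact there need a cure while submerged and gentler drying.

If they remain blunt, try a wider tip angle or write the tips with a higher NA objective.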